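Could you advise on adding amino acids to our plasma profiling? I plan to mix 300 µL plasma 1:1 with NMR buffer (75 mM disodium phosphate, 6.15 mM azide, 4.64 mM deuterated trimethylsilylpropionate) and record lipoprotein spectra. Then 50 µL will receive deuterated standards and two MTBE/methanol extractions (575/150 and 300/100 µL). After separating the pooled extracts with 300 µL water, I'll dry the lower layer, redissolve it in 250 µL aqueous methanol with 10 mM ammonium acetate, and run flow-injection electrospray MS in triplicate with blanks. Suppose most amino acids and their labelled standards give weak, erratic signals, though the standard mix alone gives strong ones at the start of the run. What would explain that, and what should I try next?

The likeliest cause is ion suppression by salt, so I would desalt the extract or separate the amino acids chromatographically before electrospray.

In an MTBE extraction, lipids enter the upper layer and largely escape the salts, but the lower layer is aqueous and collects them along with your amino acids. Your aliquot contains 25 µL each of buffer and plasma. In the final 250 µL, that gives roughly 7.5 mM phosphate and 30 mM sodium, against micromolar to tens of micromolar amino acids. Flow injection sprays everything together, causing suppression, sodium adducts and source deposits. The labelled standards failing in samples but working alone fits this, and they cannot correct signals that are near noise.

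To confirm it, clean the source and compare neat standards with standards spiked into a finished extract, which separates suppression from extraction loss. Then use HILIC with the salt peaks diverted to waste, or cation-exchange cleanup. Take the MS aliquot before adding NMR buffer too, although plasma itself supplies about half of that sodium.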